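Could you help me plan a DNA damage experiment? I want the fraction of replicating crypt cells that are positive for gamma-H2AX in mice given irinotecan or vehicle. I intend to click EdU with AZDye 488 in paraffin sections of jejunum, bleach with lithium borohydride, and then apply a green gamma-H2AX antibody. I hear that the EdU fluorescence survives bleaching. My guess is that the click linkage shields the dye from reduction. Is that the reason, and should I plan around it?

Yes, plan around it. With your dye, tissue and preparation, EdU stays bright after two 15-minute treatments with 1 mg/mL lithium borohydride. Your explanation is possible, but it has not been demonstrated. There may simply be more EdU signal to begin with, or AZDye 488 may be hard to bleach on an antibody too. You therefore cannot assume that a green stain will vanish just because it was never clicked.

Your endpoint is vulnerable because gamma-H2AX is nuclear, and every nucleus in your denominator would carry leftover green fluorescence. Depending on antibody brightness, exposure and cutoff, undamaged cells could be scored as damaged. If irinotecan changes EdU incorporation, the error could also differ between groups, so the vehicle control would not reliably cancel it.

The most important change is to record gamma-H2AX before the click.

1. Dewax, retrieve and block sections from both groups together. Apply the green gamma-H2AX antibody and a nuclear counterstain.
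2. Image both groups with identical settings, and save the positions. These images supply all your damage measurements.
3. Bleach with fresh lithium borohydride at 1 mg/mL for 15 minutes, and wash.
4. Revisit the fields at the original settings and at those intended for EdU. Inspect the most damaged nuclei closely, because any remaining antibody signal could pass for EdU. If you see some, bleach again and recheck.
5. When that signal is gone, click EdU and image it. The reaction works on borohydride-treated sections.
6. Assign any further markers to other channels.
7. Align the images. For each mouse, divide the number of crypt nuclei positive for both labels by the number positive for EdU, and compare those fractions between groups.

Keep your green antibody, and move the click to the second cycle.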